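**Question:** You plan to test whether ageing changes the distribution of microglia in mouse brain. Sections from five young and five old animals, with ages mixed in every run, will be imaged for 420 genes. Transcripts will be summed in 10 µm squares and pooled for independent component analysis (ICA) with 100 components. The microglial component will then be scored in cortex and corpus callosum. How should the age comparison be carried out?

**Model answer:** Confounding by imaging run would be the usual concern, but each run contains both ages.

The comparison rests on something earlier, namely a signature learned from covariation among tiny sampling units. A method can group variables only if they rise and fall together, and units holding a handful of counts give them little chance to do so. This is probably why finely divided data can return individual variables as though they were separate sources.

Here the units are squares containing fragments of cells, and the variables are genes. The supposed microglial component could therefore be one abundant marker. If ageing lowered that transcript, we might report a loss of microglia that were still present, and more mice would only make the mistake more convincing.

The width must be settled before any testing. With a few hundred genes in brain, cell-sized bins can produce single-gene components, whereas bins near 40 µm still separate scattered microglia as a multigene signature. Run ICA at 10, 20, 30, 40, 60 and 90 µm. In each component, count as contributors the genes whose loadings lie at least three standard deviations from the mean. Plot the fractions of components with one contributor and with at most three, and fix one width for all animals, safely above the sharp rise. Once the microglial component shows several coherent markers at that width, average its weights by region within each mouse and compare five animals with five.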